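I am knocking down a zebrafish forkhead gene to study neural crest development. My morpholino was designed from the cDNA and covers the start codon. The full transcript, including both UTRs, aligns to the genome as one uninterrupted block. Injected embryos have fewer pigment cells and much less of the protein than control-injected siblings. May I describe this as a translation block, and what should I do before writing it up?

Protein falls in experiments like this when a morpholino obstructs translation or disrupts splicing. A target spanning an exon junction can cause intron retention with only about 12 consecutive paired bases, and one inside an internal exon can cause skipping, even at the start codon. Those designs need RT-PCR. Your uninterrupted alignment, however, shows an intronless gene with nothing to splice, so a translation block is the right reading. Proceed with the usual specificity controls: quantify protein against a loading control, reproduce the phenotype with a non-overlapping morpholino, and rescue with resistant mRNA.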